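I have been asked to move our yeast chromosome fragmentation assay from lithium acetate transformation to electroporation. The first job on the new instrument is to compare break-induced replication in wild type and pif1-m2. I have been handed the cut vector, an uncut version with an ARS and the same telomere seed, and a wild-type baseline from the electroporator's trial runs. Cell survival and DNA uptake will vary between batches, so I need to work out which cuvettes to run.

A quick calculation against the uncut vector could make the mutant look better at repair than it is, or give me no ratio at all. A seed-bearing circle can yield no pif1-m2 transformants despite needing no repair. The suspected trouble is establishing or maintaining the plasmid, so I should not expect a different pulse or heavier plating to cure it.

I need a CEN/ARS plasmid with the same marker and no telomeric repeats. From each cell batch, I will electroporate one portion with 100 ng of that plasmid and another with 100 ng of cut vector, using identical settings and dilutions chosen from a pilot. Efficiency is cut-vector colonies over seed-free colonies, each first divided by its plated fraction.

The existing baseline has to go, because a control that transforms better lowers every ratio. I will measure wild type alongside the mutant, with the new plasmid, in at least three independent experiments.

The evidence covers just one vector in S288C, without a tested mechanism, so my pilot will include both circles in both strains.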